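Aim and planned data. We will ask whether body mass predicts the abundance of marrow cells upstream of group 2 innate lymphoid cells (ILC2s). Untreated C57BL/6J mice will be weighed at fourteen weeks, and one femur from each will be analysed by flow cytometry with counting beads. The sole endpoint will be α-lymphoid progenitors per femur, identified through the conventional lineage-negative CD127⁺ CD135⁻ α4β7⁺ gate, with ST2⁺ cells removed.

Gating decision. Requiring α4β7 undercounts late ILC2 precursors in resting adult C57BL/6J marrow, since they express it weakly. An endpoint involving those cells would use lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ events, adding α4β7 only once it was shown to sacrifice few.

Our endpoint, however, is α-lymphoid progenitors, which are α4β7⁺ by definition, so cells beneath the threshold do not belong in the count. ST2 remains the exclusion marker because CD25 leaves some ILC2s behind. We will apply the conventional gate unchanged and regress progenitor number on body mass.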